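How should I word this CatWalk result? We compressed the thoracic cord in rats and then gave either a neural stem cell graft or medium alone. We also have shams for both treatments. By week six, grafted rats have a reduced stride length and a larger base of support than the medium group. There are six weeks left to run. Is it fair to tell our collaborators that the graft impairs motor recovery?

Best answer: Footprints like these arise when a rat is weak, but also when loading its paws hurts. A graft could protect motor pathways while heightening pain, making your more capable group look worse. I would hold off.

Start fortnightly von Frey and tail flick tests alongside gait, including shams and using filaments suited to rats. You need both, because heat sensitivity can change weeks earlier. Remember that weak animals may simply withdraw less.

Most importantly, base the motor ranking on two endpoint tasks, each relative to matched shams. Film swimming, which takes weight off the paws, and divide distance by time for continuous swims without wall contact. Then train on the rotarod and average three accelerating trials. Don't train earlier, since exercise might itself change recovery, although that is only a precaution.

If grafted rats are more sensitive but perform better, suspect guarding. If both tasks are worse too, impairment is supported. Evidence for the guarding explanation is limited, so check whether a non-sedating analgesic lengthens their strides.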